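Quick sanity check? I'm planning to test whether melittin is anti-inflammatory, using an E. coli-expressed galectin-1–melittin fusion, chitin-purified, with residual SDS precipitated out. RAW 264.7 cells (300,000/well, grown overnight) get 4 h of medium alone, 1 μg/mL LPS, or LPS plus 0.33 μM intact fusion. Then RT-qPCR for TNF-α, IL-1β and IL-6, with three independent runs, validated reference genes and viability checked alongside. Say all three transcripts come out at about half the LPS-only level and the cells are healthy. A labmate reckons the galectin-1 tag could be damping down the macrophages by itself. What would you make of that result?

Your labmate's idea turns on whether galectin-1 is an inert carrier at this dose. It binds cell-surface glycans and is itself an immunomodulator that can restrain inflammatory macrophage activation. Your 0.33 μM fusion delivers roughly 5 μg/mL of galectin-1, a plausible concentration for activity, and halving these transcripts is a modest enough effect for it to explain. SDS exposure or oxidation may have reduced its lectin activity, but you can't assume that. Meanwhile, tethering may restrict melittin's activity, so healthy cells would also fit with the melittin doing very little.

Endotoxin carried over from E. coli is less worrying. It would probably add little to a near-saturating 1 μg/mL of LPS, and tolerance generally requires prior exposure. Your viability and reference gene checks also support the decrease being real.

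I would conclude that the fusion preparation reduces LPS-induced cytokine transcripts, but this design can't tell you whether melittin, galectin-1 or both are responsible. Add LPS plus 0.33 μM galectin-1 carrying the same linker and taken through the same purification and SDS removal. Also test synthetic melittin across a non-toxic range. If the tag matches the fusion, there is no evidence that melittin contributes. If the fusion outperforms the tag and free melittin also suppresses the transcripts, you have good grounds to call melittin anti-inflammatory in this model.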